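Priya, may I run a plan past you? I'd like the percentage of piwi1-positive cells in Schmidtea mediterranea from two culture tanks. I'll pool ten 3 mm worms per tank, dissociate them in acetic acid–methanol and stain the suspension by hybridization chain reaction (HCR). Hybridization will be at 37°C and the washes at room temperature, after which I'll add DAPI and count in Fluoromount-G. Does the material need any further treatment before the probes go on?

It needs nothing further. Extra pretreatment earns its place in small, bleached whole mounts of this species, where half an hour in the depigmentation solution DEEP-Clear S1 makes piwi1 labeling much brighter and steadier through the depth of the animal. That might come from easier reagent entry or partly from greater transparency, but both concern thick tissue.

You will be staining separated cells, with no overlying body for either probes or light to cross. Cells dissociated in acetic acid–methanol and washed at room temperature give bright HCR labeling without S1. Your mountant is also one that preserves the signal.

Filter out clumps and debris as usual, hybridize at 37°C and carry out your room-temperature washes, pelleting gently between changes. Amplify with the hairpins, wash, counterstain and mount. For each tank, divide the number of piwi1-positive cells by the number of intact DAPI-stained cells and multiply by 100, using the same threshold throughout. Go ahead with the protocol you have.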